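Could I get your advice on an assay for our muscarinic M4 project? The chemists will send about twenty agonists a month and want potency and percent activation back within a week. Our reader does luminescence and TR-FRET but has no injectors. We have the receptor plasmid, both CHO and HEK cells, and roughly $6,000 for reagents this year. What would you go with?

I'd use a TR-FRET cAMP assay in a stable CHO-M4 line. M4 couples to Gi/o, so agonists lower forskolin-stimulated cAMP, and the endpoint read needs no injectors. HTRF cAMP Gi and LANCE Ultra are both suitable.

1. Transfect CHO cells and select a pool for two to three weeks, using transient transfections meanwhile. If you clone, favor moderate expression, because receptor reserve makes partial agonists look full.
2. Freeze a large batch of assay-ready aliquots, so that compounds never wait for cells.
3. In white, low-volume 384-well plates, titrate cells from about 500 to 5,000 per well against forskolin. Choose roughly its EC80, often 1 to 10 µM, with 0.5 mM IBMX.
4. Run ten-point curves in duplicate, keeping DMSO constant at 0.5% or less. Stimulate for 30 minutes, add detection reagents and read an hour later.
5. Convert ratios to cAMP with a standard curve before fitting, because raw ratios distort both potency and efficacy. Report pEC50 and percent of the acetylcholine maximum on the same plate, and repeat on a second day.

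That comes to about 1,000 wells a month with controls, or 12,000 a year. Get a bulk quote before committing, since detection reagent could take most or all of your budget. Running single wells on each of the two days nearly halves the cost.

If the quote is too high, GloSensor cAMP in HEK cells is my next choice. It needs only luminescence and is cheap per well once you have the plasmid, though it is sensitive to temperature. G protein BRET is better for a readout closer to the receptor, provided your reader has the right emission filters. Calcium flux is too fast without injectors.

Watch for curves that turn upward at high concentrations, since highly expressed M4 can also stimulate cAMP through Gs. Check each new chemical series in parental CHO cells to confirm that the response needs M4.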